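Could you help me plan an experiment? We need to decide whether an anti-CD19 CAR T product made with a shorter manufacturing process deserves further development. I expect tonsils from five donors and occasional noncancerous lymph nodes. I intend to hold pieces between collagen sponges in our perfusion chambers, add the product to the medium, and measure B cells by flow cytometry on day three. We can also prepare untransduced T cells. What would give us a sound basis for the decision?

The most valuable change is to mount the tissue in 0.5% agarose and dose it with the gel still on. Tonsil held between sponges sheds immune cells and becomes less viable, so you would be losing targets independently of your product. Agarose reduces those losses. Its advantage over sponges is established for tonsil and adenoid, and it also holds lymph node near fresh viability for three days, although natural killer cell frequency declines.

1. Cut 3 mm cubes. Count live cells in some immediately, and allocate the rest to matched product and control chambers.

2. Place four cubes in each chamber with 300 µL of 0.5% agarose at 40 °C, omitting the sponges. Allow it to gel.

3. Add 10 mL of medium containing IL-2 and IL-7. Program the pump to push and pull 3 mL at 1 mL/min, with five-second stops.

4. At 24 hours, add one million CFSE-labeled CAR T cells to the medium of each product chamber, and give controls the same number of untransduced cells. Leave the agarose undisturbed. Anti-CD19 CAR T cells get into both tissues through it and deplete B cells. This dosing procedure works, but without a comparison against other approaches, some effect of the gel on entry or behavior remains possible.

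5. Harvest after another 48 hours. Section some pieces and look for labeled cells inside the tissue. Expect no more than a few percent of its cells to be CAR T cells, and don't reject the product for that scarcity.

6. Dissociate the other pieces and count live B cells per piece, since entry alone does not demonstrate killing.

7. Calculate depletion as 1 − (live B cells with product ÷ live B cells with untransduced cells). Do this for each donor, reporting tonsil and lymph node separately.

Agree beforehand on how much depletion would justify further work, and advance the product if it enters the tissue and consistently meets that mark.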